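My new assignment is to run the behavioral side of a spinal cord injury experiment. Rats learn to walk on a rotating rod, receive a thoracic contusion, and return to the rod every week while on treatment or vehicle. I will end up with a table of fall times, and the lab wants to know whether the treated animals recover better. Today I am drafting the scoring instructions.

The usual rule gives 0 s to any rat that doesn't stay on, but that counts unwillingness as paralysis, adding noise and shrinking group differences. Despite training, a third or more might not try, though laboratories may differ. So I will record effort first, blind to group, defining it beforehand as gripping with the forepaws and struggling to remain. Failed efforts keep their zeros. Rats making no effort after rest, a health check and two retries get no latency. My averages will use attempts only. I will also count refusals per group and check whether scoring them as zero changes the answer.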